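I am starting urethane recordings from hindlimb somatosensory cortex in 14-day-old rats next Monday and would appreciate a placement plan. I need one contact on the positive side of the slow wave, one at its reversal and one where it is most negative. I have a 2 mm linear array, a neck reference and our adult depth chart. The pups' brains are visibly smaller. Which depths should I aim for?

Most people would shrink the adult chart, but its 400 µm reversal is already roughly 350–500 µm too shallow. These pups have nearly adult layer thicknesses, while immature middle-layer currents leave a layer VI generator dominant.

Aim near 200 µm for positive waves, 850 µm for the gradual reversal and 1,500–1,600 µm for the largest negativity. These targets are provisional, so first span the cortex in several pups. Plot 0.5–3 Hz power against depth from the pia, confirm opposite polarity across the trough, and use the median trough depth.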